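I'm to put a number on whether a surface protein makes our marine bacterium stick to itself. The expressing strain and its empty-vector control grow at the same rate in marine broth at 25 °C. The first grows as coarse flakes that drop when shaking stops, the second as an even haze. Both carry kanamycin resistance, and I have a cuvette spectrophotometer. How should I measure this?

Unequal growth could distort turbidity, but these strains keep pace with each other.

Standing tubes are the obvious choice, though they report stickiness only through its later consequences. Any such test loses positives that stop short of those consequences. With settling, cells must meet in suspension and build something heavy enough to sink, so a protein that holds only tightly packed cells can look inert.

Could mine be missed that way? It would have to be unable to make sinking clumps, and this strain already grows as flakes that drop. Everything the assay demands is happening in the flask.

Settling it is. I'll stand equal volumes of matched cultures in identical tubes, follow OD600 near the top for four hours, and compare the fraction remaining across three independent experiments.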